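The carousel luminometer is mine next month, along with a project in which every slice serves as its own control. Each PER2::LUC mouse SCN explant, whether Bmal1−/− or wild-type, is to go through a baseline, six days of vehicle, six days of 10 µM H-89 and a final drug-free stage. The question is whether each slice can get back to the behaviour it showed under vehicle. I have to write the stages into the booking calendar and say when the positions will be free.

Equal stages with one medium change apiece would look tidy, but the last stage would be too short for the mutants. Wild-type SCN comes back immediately when chronic H-89 is washed out. Bmal1−/− SCN usually comes back only after a second washout. I am relying on qualitative observations here, with no recovery percentages behind them, but pairing each slice with itself does nothing to protect me from calling a late restart a loss.

So my final stage needs two parts. I will lift all the membranes into new dishes of drug-free medium and record. Then I will repeat the transfer for any mutant without a rhythm. The spacing is not established, so I will try six days, followed by another week. I don't need to resolve whether the wash or the wait helps, since this provides both.

For scoring, I will fit the baseline and mark successive peaks individually, because even untreated mutants run irregularly, at about 18 hours on average. I am booking the mutant positions for thirteen days beyond the end of H-89.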